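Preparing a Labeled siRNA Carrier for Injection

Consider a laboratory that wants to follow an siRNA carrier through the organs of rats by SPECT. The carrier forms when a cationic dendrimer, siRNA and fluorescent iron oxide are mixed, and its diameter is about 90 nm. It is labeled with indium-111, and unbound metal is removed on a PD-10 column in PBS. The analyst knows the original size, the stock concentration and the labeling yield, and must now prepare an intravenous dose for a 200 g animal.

Purification can change the particles it is meant to clean. Electrostatic complexes may leave a desalting column with a second, micron-scale population, plausibly because they contact resin and repel one another only weakly in PBS. Direct injection then risks capillary trapping and falsely high lung uptake. The remedy is to filter the eluate and treat the filtrate as the dosing solution.

Wash the column with about 25 mL PBS, add the reaction, and collect PBS fractions of about 0.2 mL. Read each for fluorescence and radioactivity, and pool about 1 mL from the shared peak. Pass the pool through a sterile 0.22 µm PVDF syringe filter. Recovery of roughly 80% is a reasonable planning figure. The aggregate share of a light-scattering signal does not predict the loss, since large particles scatter disproportionately.

Next, determine the filtrate's activity per milliliter and its particle concentration, using a calibration curve made from the same carrier. Dilution and losses together can lower the concentration about twentyfold.

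Injection volume = dose per kilogram × body mass ÷ filtrate concentration.

For example, 0.5 mg/kg for a 0.2 kg rat requires 0.4 mL of a filtrate at 0.25 mg/mL. Check that the volume is allowed and provides sufficient activity, and sufficient iron if MRI will follow.

Before using radioactivity, run the whole sequence with stable indium and measure size after labeling, desalting and filtration. The product must show a single population with a polydispersity index below about 0.3, and release free siRNA on agarose only with heparin. Test the radioactive batch by thin-layer chromatography, which reports metal binding but cannot detect aggregation.

The procedure fails when the main population nears the pore size, as can happen with excess chelator, so use the lowest effective loading. It rests on one particle platform, and its effect on organ uptake is inferred. Recovery and cargo retention need checking for every new formulation.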